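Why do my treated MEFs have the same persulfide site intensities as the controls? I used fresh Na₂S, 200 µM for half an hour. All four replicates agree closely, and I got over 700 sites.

Your result may well be real. A brief Na₂S pulse can leave almost no sites measurably increased, even where polysulfide raises most of them. Sulfide does not react directly with reduced thiols, so it needs oxidized cysteines or conversion to polysulfide. Results vary between labs, and an hour or more can raise total persulfidation in some cells, so check your MEFs with the pilot below. Close replicates and 700 sites do not show induction, since untreated cells yield many sites too.

First rule out normalization. Median or total intensity normalization will erase a shift across most sites, as will injecting equal amounts of enriched peptide. Plot the raw treated/control ratios. If they center above one, reanalyze using scaling factors from the unenriched inputs, or add a spike-in before enrichment next time.

If the raw intensities are also flat, run a small pilot with vehicle, cells given 200 µM Na₂S₄ for 30 minutes, a Na₂S time course, lysate given 100 µM Na₂S₂ or Na₂S₄ before labeling, and the DTT control below. H₂S escapes from open dishes within minutes, and persulfides turn over quickly, so try 5, 15, 30 and 60 minutes and four hours in capped flasks with HEPES-buffered medium, adding the sulfide in a fume hood.

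If polysulfide raises the signal and DTT lowers it, the assay works, and a flat sulfide result means no detectable induction, though rare sites could still change. To map susceptible sites, make Na₂S₄ your main treatment. If sulfide itself is the subject, vary the dose too, or try the slow donor GYY4137 at 1 mM for four hours.

If either control fails, check the reagents and consider these in order:

- Background may dominate. Depending on your chemistry, incompletely blocked thiols or captured disulfides can give very consistent false sites. Treat one aliquot with 10 mM DTT for 30 minutes and remove it before labeling. True persulfide signal should fall sharply. If it persists, improve blocking and washing.

- Persulfides may be lost during harvest. Rinse quickly and lyse directly in denaturing buffer containing your alkylating or blocking reagent, with no reductant.

- The beads may be saturated, often by leftover biotin reagent. Check that halving the input halves the signal, and if it does not, improve the cleanup or use more beads.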